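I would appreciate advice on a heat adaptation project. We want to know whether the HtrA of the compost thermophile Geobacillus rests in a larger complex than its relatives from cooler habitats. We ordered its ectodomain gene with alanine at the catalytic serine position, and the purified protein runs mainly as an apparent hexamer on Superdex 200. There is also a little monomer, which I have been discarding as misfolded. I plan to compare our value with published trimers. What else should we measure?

Sizing an inactive version is the customary way to avoid self-digestion, but the inactivating change can itself raise the subunit count. You could end up crediting heat adaptation for something your mutation caused. This behavior is established for only one HtrA, so let your own wild type decide. Keep that late peak too, because Gram-positive ectodomains can be properly folded monomers.

1. Make the serine-containing construct with exactly the same ends and tag. This matters more than anything else below. Refolding the mutant may release captured peptides, but it cannot rule out a structural effect of the alanine.
2. Purify the pair without denaturant, using nickel resin and then gel filtration, and collect every peak. See whether the active protein actually degrades before taking precautions against it.
3. Look for a full-length wild-type band by SDS-PAGE. Then incubate 10 µM enzyme with 10 µM β-casein at 37°C to confirm cleavage, adding a warmer reaction for your thermophile.
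4. Calibrate the column and compare the proteins at 10, 50 and 200 µM, watching for earlier elution as the load rises. Repeat from about pH 6 to 9, as some family members come apart in acid.
5. Calculate apparent mass over sequence mass. Values around 1.2 are compatible with a flexible single chain. Use multi-angle light scattering or ultracentrifugation for doubtful values.
6. Pass each collected peak through the column again. If the forms exchange slowly, their abundance may reflect handling.
7. Use the intact, active, substrate-free wild type for your species comparison, and check which constructs produced the published values. Call a hexamer found only in the inactive protein mutant-associated. You can probe its origin through mass spectrometry for peptides, refolding and substrate addition.
8. Turn to cryo-EM only for the large particle's architecture, since small monomers would go mostly uncounted.

Restrict your claim to the soluble domain at the temperature measured, because the anchored or substrate-bound enzyme could still assemble. Without intact wild type, present the assignment as tentative.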